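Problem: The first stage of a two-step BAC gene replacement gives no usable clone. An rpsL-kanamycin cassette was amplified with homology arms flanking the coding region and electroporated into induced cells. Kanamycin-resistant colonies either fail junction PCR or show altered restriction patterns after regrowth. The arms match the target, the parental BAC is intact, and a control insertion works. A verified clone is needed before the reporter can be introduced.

Remedy: Flip the cassette before repeating the experiment. Although it is temporary and has its own promoter, its direction can determine whether the intermediate propagates in E. coli, so extra screening may find nothing. Keep each primer's homology arm and exchange the two cassette-binding segments. Re-pair the junction primers, then confirm the digest and streptomycin sensitivity after retransformation and regrowth. At human transthyretin, point the cassette against the gene. Evidence is limited to that locus, so build both orientations at untested ones. The final reporter always follows the gene's direction.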